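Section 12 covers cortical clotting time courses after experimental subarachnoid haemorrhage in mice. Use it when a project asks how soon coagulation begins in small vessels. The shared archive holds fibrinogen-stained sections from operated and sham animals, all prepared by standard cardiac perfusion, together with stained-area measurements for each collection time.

Perfused tissue retains only firmly lodged clots, so the archive may date onset late.

1. Withhold heparin, because it suppresses coagulation.
2. Image fluorescent fibrinogen in living, anaesthetised mice at early times, because loose coagula are then still present.
3. Record two-photon series for 15–45 minutes, since snapshots miss passing aggregates.
4. Take the first excess over shams as detectable onset, since surgery itself can provoke clotting.
5. Perfuse and stain afterwards to check for loss, because washout remains an inference. Report lasting deposits separately, as they mark a later stage.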